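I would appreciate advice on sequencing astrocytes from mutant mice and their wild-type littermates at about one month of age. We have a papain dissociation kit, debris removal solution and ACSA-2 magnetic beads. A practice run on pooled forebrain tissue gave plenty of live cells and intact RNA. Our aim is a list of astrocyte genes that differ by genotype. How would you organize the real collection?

Order anti-O4 beads and use them ahead of your astrocyte selection. Debris solution leaves oligodendrocyte-lineage cells in the suspension, and they can make up a third of an ACSA-2 eluate at this age. A genotype difference in their abundance would look like altered astrocyte expression.

Block Fc receptors in the cleaned suspension for 10 minutes, then give it 15 minutes with the datasheet dose of anti-O4 beads, both at 2–8°C. Wash, resuspend in 500 µL and apply to a rinsed MS column on the magnet. Collect everything that runs through, including three 500 µL washes. Only then add ACSA-2 beads to the pelleted, resuspended cells, because adding them earlier would trap astrocytes in the column you discard. Finish with two rounds of positive selection.

Purity may rise from around 60% to around 85%. Those estimates have limited support, so first sort one suspension both ways and assess ACSA-2, O4, viability and yield. Drop the depletion if O4-positive cells are scarce without it. Otherwise, aim for no more than 5–10% in each genotype.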